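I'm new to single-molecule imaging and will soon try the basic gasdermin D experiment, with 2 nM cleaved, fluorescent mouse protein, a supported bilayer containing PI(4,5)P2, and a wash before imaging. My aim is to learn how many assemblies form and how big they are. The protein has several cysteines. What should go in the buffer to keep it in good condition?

**Best answer:** Use buffered saline, and skip the customary reducing agent when diluting and incubating. Protecting cysteines sounds sensible, but 1 mM DTT, TCEP or 2-mercaptoethanol makes spots sparser in this assay. Always establish spot density before translating brightness into size. Experience differs between labs, so split a cleaved sample and expose half to 1 mM reductant for 30 minutes, keeping pH and lipids identical. Uncleaved protein gives your baseline. Stay with saline alone unless the exposed half is clearly above baseline, with spots no fewer and no dimmer than the other half's.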